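Dear student,

Hospital records are used to compare how often heart attack patients die in different countries. But a country that bills emergency department deaths as outpatient visits drops them from its inpatient figures, and looks safer than it is. Collecting more years of records only repeats the omission.

Something similar troubles microbiologists measuring certain staphylococcal surface peptides. Breaking the cells ought to release everything, yet it yields less than washing them intact, possibly because the peptides cling to debris that is spun away. In each case, part of the answer seems to leave before counting starts.

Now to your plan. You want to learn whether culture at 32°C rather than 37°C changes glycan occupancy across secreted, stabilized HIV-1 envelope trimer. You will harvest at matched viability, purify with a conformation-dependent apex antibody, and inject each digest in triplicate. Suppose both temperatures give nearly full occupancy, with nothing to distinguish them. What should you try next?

Your column decides who gets counted, much as the billing rule does. If underglycosylated trimers bind poorly, perhaps through faulty folding, both cultures would lose their most informative molecules, and you might wrongly declare temperature irrelevant. More injections would repeat the omission. And while countries can be aligned by excluding same-day stays everywhere, you need the excluded cases back.

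Antibody capture can exaggerate occupancy by some 20 percentage points or more, even at sites remote from the epitope, though the evidence is too slight to supply a correction factor. Grow at least two independent productions of a tagged construct at each temperature. Purify part of each as planned, and the rest by tag capture and size exclusion. Then judge the temperature effect, site by site, from the tag-purified trimer.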